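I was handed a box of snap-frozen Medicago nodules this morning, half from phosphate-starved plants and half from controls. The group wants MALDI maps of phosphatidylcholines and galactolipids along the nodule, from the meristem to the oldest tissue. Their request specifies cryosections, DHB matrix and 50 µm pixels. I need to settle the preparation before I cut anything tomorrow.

Do these need fixing? I would default to formalin and paraffin for enzymatically released N-glycans, which can be undetectable in unfixed plant sections. Labs report mixed results on that, so I would test it on a pilot section first. But this request is for lipids. I have no glycoproteins to retain for digestion, and ethanol and xylene would strip out my analytes. I will cut the nodules frozen as requested, mount both groups together, dry them and apply DHB, checking the first image for lipid signal confined to the tissue.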